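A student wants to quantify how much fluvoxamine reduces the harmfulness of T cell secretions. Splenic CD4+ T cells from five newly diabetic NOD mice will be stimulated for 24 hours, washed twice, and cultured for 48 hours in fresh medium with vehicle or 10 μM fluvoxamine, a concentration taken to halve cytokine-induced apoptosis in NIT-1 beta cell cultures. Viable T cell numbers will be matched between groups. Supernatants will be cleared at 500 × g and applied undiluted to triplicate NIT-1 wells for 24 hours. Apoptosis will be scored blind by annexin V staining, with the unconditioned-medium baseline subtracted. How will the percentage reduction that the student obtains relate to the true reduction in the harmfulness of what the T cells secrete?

I want the two supernatants to differ only in what the T cells secreted, so I need to follow the drug. The washes come before fluvoxamine is added, and a 500 × g spin removes cells but leaves a dissolved small molecule behind. The treated supernatant therefore reaches the NIT-1 cells, undiluted, with up to 10 μM fluvoxamine, while the vehicle supernatant has none.

Could enough disappear in 48 hours to make that irrelevant? T cells will take up some of this lipophilic amine, and a little may stick to plastic, but their volume is tiny relative to the medium and they have little drug-metabolising capacity. I expect most to remain, near a concentration that halves cytokine-induced apoptosis. That is a large effect on exactly the endpoint being measured.

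Does the baseline subtraction cancel it? It removes spontaneous apoptosis, whereas the drug reduces the additional apoptosis caused by the secretions. Even a baseline containing fluvoxamine would miss that protection, because it would have no cytokine injury to prevent. Matching T cell numbers doesn't address it either.

If the two effects multiply and the true fractional reduction is r, the treated supernatant causes about 0.5 × (1 − r) of the vehicle group's excess apoptosis. The apparent reduction is then about 0.5 + 0.5r.

So I expect the student to overestimate the reduction substantially. Roughly, no change in the secretions would read as 50%, a true 20% as 60%, and a true 50% as 75%. I would add fluvoxamine to the vehicle supernatant after harvest, matching the residual concentration, and compare that with the treated supernatant using drug-matched baselines. Alternatively, I would remove small molecules from both supernatants by identical buffer exchange, checking that the cytokines are retained.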